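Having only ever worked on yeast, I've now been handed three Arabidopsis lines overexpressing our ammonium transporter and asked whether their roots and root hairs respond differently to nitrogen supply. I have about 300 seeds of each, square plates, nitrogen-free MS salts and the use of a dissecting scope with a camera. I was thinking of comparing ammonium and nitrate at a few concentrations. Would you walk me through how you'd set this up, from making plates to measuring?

I'd germinate everything on one medium, then transfer to treatments, always alongside the parental wild type. Confirm that the lines are homozygous first.

1. Prepare half strength salts with 0.5% sucrose, 1% agar and 10 mM MES (1.95 g/L anhydrous), pH 5.7. Buffering matters because ammonium uptake acidifies plates, possibly more in your lines, and acidity alone shortens hairs.
2. Add potassium nitrate or ammonium chloride at 0.1, 1 or 10 mM. Also make 1 mM ammonium plates with the usual 0.5 g/L MES: a hair deficit against wild type seen only there suggests acidification. Balance potassium with KCl, counting any KOH.
3. Sterilise seed in 20% household bleach for ten minutes, rinse five times and refrigerate for three days.
4. Grow vertically on 1 mM nitrate for five days at 22°C with 16 hours of light.
5. Transfer four seedlings per genotype onto each of three plates per treatment, marking the tips.
6. Photograph hairs on new growth after two days and whole roots after five, then measure in Fiji.

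Your seed covers three runs. Treat plates as replicates.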